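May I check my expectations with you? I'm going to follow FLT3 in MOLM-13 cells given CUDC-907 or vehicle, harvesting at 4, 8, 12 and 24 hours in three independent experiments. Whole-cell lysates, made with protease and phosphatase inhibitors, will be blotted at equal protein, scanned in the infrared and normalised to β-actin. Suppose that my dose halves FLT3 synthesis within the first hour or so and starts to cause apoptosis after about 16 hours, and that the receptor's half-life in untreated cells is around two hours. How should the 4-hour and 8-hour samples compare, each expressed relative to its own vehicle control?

Let's draw FLT3 as a pool with synthesis flowing in and degradation flowing out. If we halve synthesis and leave degradation alone, the pool heads towards 50% of control, and the remaining gap halves every two hours. With an immediate effect, we get about 63% at 4 hours and 53% at 8 hours. With a one-hour delay, we get about 68% and 54%.

Could caspases be removing the receptor? They could matter at 24 hours, but apoptosis begins around 16 hours. To distort our comparison, a sizeable fraction of cells would need active caspases eight hours before that, which is unlikely. A cleaved PARP blot would check it cheaply.

We should also ask whether the half-life holds under treatment. HDAC inhibition can impair HSP90 chaperoning and speed FLT3 loss. If the half-life fell to one hour, the plateau would drop to about 25%. Nothing you have supposed requires that, but it would be readily visible. Meanwhile, actin and bulk protein turn over slowly, so our denominator should change little within eight hours.

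We therefore expect roughly 65% of vehicle at 4 hours and 55% at 8 hours. The later sample should be modestly lower, with most of the fall already complete, and 12 hours should sit near 50%. That gap of 10–15 points may be hard to resolve in three blots, so similar-looking bands would not mean the drug had stopped working. Quantify the mature and immature bands together, and consider faster degradation or further suppression of synthesis if they fall well below half.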